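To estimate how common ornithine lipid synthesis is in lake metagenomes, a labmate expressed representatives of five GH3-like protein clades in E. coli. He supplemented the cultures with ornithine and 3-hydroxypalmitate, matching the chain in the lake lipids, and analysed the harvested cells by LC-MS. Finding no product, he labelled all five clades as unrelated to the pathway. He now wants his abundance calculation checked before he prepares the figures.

The calculation depends on exclusions that these cultures cannot justify. Living E. coli can conceal an active GH3-like enzyme, and supplementation is no guarantee because imported fatty acids become acyl-CoA. Moreover, 3-hydroxypalmitate can give a much poorer signal than unsubstituted acids, even when it matches the finished lipid. He may therefore be undercounting producers.

He should reassess each representative in crude lysate at pH 8 with 5–10 mM ATP, 10 mM MgCl₂ and ornithine, taking 1 mM as a first guess. Parallel tubes should receive palmitate or 3-hydroxypalmitate at 10 mM, dispersed by sonication with Triton X-100. After 30–60 minutes at 30°C, he should perform Bligh–Dyer extractions, pool replicates and look for the products, including N-palmitoyl ornithine at [M+H]⁺ 371.327. Genuine signals will be missing from vector controls and fall steeply without ATP, magnesium or acid.

He can then recalculate, counting positive clades as potential producers. Only one enzyme underlies this guidance, so remaining negatives deserve other chain lengths, and abundance should be shown both with and without them.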